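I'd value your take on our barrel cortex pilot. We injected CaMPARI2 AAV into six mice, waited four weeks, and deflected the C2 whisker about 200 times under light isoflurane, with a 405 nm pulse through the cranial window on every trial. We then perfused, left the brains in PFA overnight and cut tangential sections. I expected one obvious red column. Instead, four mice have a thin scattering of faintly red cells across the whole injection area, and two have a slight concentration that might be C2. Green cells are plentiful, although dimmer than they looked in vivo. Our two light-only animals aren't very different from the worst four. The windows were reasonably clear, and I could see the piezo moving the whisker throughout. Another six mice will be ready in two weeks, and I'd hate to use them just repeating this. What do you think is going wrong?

My best guess is weak conversion, made weaker by fixation. PFA reduces CaMPARI2 fluorescence, which fits your dimmer green. Stain your existing sections with the antibody specific to the red form, adding VGLUT2 to locate C2. If a column appears, readout was the main problem, so use the antibody routinely and shorten postfixation to a few hours.

Next I'd suspect light dose or timing, since even your background is faint. Measure power at the window and check synchronization with a photodiode. Convertibility can peak half a second or more after a brief burst, so a short pulse at the deflection may end too soon. I'd start around 200 mW/cm² for one second per trial, overlapping the stimulus. The lag may not hold in your prep, so check by comparing light onsets of 0 and 500 ms.

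The response may also be weak, because single deflections drive layer 2/3 sparsely, especially under isoflurane. Use one-second trains at 10 Hz, about ten seconds apart, with 0.5 to 0.75% isoflurane plus chlorprothixene. Map C2 by intrinsic imaging first, which also confirms that it lies within your injection.

Use just one new mouse initially, imaging red and green in vivo after 50, 100 and 200 trials, then again after fixation. Little red anywhere calls for more light, uniform red calls for better stimulation or timing, and a column that vanishes implicates fixation. Compare red/green ratios between C2 and its neighbors, expecting enrichment rather than a solid column. If contrast stays poor, switch to awake, head-fixed stimulation, and start habituating the mice now.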